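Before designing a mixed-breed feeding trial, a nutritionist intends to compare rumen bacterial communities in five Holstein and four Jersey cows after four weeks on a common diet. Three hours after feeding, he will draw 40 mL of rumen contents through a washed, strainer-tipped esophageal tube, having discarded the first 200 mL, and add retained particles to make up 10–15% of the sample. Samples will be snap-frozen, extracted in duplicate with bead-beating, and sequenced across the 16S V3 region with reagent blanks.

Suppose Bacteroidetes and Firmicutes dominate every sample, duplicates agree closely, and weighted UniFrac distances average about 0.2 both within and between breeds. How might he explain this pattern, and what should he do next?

Let's start with what weighted UniFrac responds to: shifts in relative abundance along the bacterial tree. Abundant lineages dominate it, so rare taxa and swaps between close relatives barely register. With no breed effect, we'd expect cows to differ equally within and between breeds, which is what we have.

Could sampling have manufactured that similarity? Saliva or reagent DNA could add a common signal, but would have to supply a substantial share of the reads. With such dense material, a washed tube and 200 mL discarded, that is implausible, and the blanks check the reagents. Could we be missing differences among fiber-attached bacteria? Straining would underrepresent them, but he adds particles back and bead-beats, so a large shift should still show. Close duplicates also tell us that extraction noise accounts for little of the 0.2.

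So our likeliest explanation is that a common diet supports a shared dominant community, with individual variation outweighing any breed effect. Nine cows leave room for subtler differences, which he can explore in the same reads at sequence-variant level. He should go ahead with the mixed-breed trial, keep this sampling method, balance breeds across treatments and use the observed cow-to-cow variation to help size it.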